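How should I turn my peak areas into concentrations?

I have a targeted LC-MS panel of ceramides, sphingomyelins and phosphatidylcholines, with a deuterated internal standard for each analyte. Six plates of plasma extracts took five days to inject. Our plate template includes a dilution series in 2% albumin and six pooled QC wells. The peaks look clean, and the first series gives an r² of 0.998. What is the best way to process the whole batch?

Most people would apply that first curve everywhere, trusting the deuterated standards to cancel drift. However, the analyte/standard area ratio can itself change over days, even with a co-eluting exact analogue, and especially for sphingolipids. If the slope climbs 20%, late samples read about 20% high. Your r² cannot reveal this, and merging all six series leaves the trend in place.

Give each injection its nearest curve instead.

1. Fit each series separately as R = a + bC, weighted 1/C, where R is the area ratio and C is concentration.
2. For discovery work, accept curves with r² above 0.99 and at least six standards within 25% of nominal.
3. Calculate C = (R − a)/b for every sample and QC, using the accepted curve closest in injection time on that instrument.
4. Plot slopes and QC concentrations against time for each class. Look for QCs without trends or steps and a CV within 25%.

Some classes may need no correction, so compare QC CVs under both calculations. Pool curves only if slopes and QCs prove stable.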